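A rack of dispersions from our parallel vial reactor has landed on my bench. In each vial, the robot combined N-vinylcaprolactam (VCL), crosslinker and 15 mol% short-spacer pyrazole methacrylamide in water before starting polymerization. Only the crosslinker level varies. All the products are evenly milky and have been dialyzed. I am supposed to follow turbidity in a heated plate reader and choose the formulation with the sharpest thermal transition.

Before ranking transitions, I should ask whether there will be any. Every vial received a fast, short-spacer comonomer at the outset, at a loading that can produce particles virtually free of VCL. Those would look milky too. I could waste the screen blaming flat traces on crosslinking.

I'll begin with readings at 20 and 50 °C, backed by particle sizing because aggregation also changes turbidity. The deciding evidence will be proton NMR of weighed, dried material in CDCl3, spiked with benzyl benzoate. Writing A for integral per proton, I get comonomer moles from n = n_standard × A_pyrazole/A_standard, using a resolved pyrazole resonance above 6 ppm. For m grams of solid and comonomer molar mass M, its mole fraction is n/[n + (m − nM)/139.2]. That ignores crosslinker, so I'll start with the least crosslinked product.

A fraction near one means the rack needs remaking. My first choice is a long-spacer pyrazole methacrylate. Otherwise, I'll program comonomer injection roughly three minutes after the initiator, tune that delay against the remaining enrichment, and inspect particle shapes afterward.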